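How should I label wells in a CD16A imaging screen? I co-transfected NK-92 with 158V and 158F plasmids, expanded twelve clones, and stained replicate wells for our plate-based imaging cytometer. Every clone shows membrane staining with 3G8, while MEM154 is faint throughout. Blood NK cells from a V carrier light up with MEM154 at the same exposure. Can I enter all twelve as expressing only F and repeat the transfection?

Keep those clones, because any of them could express V. MEM154 can be faint on V-expressing NK-92 even when 3G8 is obvious, probably because transfectants carry much less receptor than blood NK cells. That explanation is unproven and the observation comes from flow cytometry, but a camera also depends on how much antibody binds each cell. An exposure that works for your donor says little about sensitivity on the clones.

Label the wells "CD16A-positive by 3G8; residue 158 undetermined." Then make cDNA from each clone and amplify the region covering residues 48 and 158. Since you introduced two plasmids, deep sequence the products and calculate the V fraction as V reads divided by V plus F reads. Do not expect equal proportions. Include untransfected NK-92, which has endogenous FCGR3A, and controls without reverse transcriptase to catch plasmid or genomic DNA.

To test your imager, plate sequence-verified V-only and F-only NK-92 transfectants grown the same way, with 3G8 intensity close to your clones. MEM154 becomes supporting evidence only if those wells separate reproducibly.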